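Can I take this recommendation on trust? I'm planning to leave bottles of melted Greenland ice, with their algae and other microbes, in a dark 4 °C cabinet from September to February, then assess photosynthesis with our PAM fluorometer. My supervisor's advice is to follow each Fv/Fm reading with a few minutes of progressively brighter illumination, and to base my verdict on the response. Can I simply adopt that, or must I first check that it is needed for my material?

Adopt it without a pilot, because yours is the very system where the need is established. Five months at 4 °C leaves mixed Greenland ice algae with Fv/Fm at roughly 0.5, yet no photosystem II electron transport can be measured. The ratio reflects potential efficiency, so by itself it lets you say only that variable fluorescence remains.

Your supervisor is describing a rapid light curve. Run it in September too, for a baseline. After five or more minutes of dark adaptation, take the sample from 0 to 3,480 µmol photons m⁻² s⁻¹ in nine stages lasting 20 seconds each. Convert the readings using rETR = 0.5 × E × (Fm′ − F)/Fm′, with E as irradiance, and track the maximum.

A flat result does need checking. Compare it with a filtered blank and with active algae diluted to equal raw fluorescence, and first try concentrating the cells and softening the steps. Whether such cells are dead or dormant takes a recovery test under favourable conditions.

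Put the curve in your protocol now, and call a bottle active only if it shows measurable transport.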